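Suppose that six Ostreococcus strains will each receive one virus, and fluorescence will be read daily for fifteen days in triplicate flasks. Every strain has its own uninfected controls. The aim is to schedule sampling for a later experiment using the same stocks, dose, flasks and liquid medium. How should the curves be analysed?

Differences in pigment between strains need cause no concern, because each has its own controls.

The design resembles a host range screen in a single format. Such screens mislead when a negative is extended to other conditions: Ostreococcus that survives a virus in liquid may be cleared in soft agarose, so host range requires both. Here, however, nothing is extended. The later experiment reproduces the conditions of the first, and clearing on a plate could not alter its timetable.

The flasks alone are sufficient. Divide each infected reading by the mean control reading for that strain and day, and plot the three replicates. Inspect whole curves for slow decline or regrowth. Schedule frequent sampling across each decline, and evenly spaced sampling for strains that show none.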